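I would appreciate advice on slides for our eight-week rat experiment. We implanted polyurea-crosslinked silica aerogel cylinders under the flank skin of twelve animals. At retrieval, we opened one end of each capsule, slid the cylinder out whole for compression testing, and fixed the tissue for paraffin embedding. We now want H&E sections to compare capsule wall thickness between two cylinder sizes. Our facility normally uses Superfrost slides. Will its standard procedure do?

Yes, use the standard procedure on Superfrost. Slide choice becomes a concern when a section contains this aerogel and you need to see it, because the material readily washes off Superfrost, silane and poly-L-lysine early in staining. Egg albumin-coated glass is the starting choice for that work. Your cylinders came out whole before embedding, so the slides only have to hold ordinary tissue.

1. Orient each specimen so that the blade crosses the capsule wall at right angles, since oblique cuts exaggerate thickness.
2. Take 5 µm sections from the middle of the capsule, away from the end you opened.
3. Mount, dry and stain them according to the facility's usual H&E schedule.
4. Code the slides and measure the wall at several evenly spaced positions, skipping folds and tears.
5. Average the readings within each animal, then compare the two sizes.

Tell whoever does the measuring that the central cavity, which may have collapsed, is where you withdrew the cylinder. It is expected and gives you no reason to recut.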